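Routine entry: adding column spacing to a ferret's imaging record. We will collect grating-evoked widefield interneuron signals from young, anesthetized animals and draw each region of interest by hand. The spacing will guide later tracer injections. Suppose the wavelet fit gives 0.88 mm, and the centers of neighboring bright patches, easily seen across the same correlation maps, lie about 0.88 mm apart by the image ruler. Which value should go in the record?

1. Look at what supports the fitted number. In this preparation, a wavelet fit can return about 0.9 mm from an entirely uniform region, so a value like this misleads when it comes from smooth maps with nothing repeating in them.
2. Note the ruler measurement. Here the patches are plainly visible, and their separation agrees with the fitted wavelength. A uniform map has no patches to produce that agreement, so the fit reflects real spacing despite lying near 0.9 mm.
3. Finish the standard analysis. Keep the broad 0.05–3.2 mm filter, because narrow bands can introduce periodicity. Across the seed grid, use Morlet wavelets with k = 7, 24 orientations and wavelengths of 0.5–1 mm in 0.005 mm steps.
4. Average the best wavelengths within the ferret, so that no single seed determines the entry. Save a map with the patch centers marked, so that the next reader can see the agreement.
5. Enter 0.88 mm as the column spacing and use it to plan the injections.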